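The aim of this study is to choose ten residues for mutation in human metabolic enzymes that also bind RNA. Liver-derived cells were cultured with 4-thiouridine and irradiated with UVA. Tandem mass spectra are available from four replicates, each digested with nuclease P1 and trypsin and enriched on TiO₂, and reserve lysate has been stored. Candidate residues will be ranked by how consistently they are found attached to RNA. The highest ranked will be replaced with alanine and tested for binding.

The pairing of P1 with TiO₂ matters for this ranking, because its most common 4-thiouridine adduct can have two phosphates on one nucleotide. Searching only the expected 5′-monophosphate products could exclude the best candidates before ranking begins.

We will therefore retain +385.9916 Da (4-thio-UMP − H₂S + HPO₃) and +306.0253 Da in every crosslink search. A broader pilot will select any further adducts and establish their proportions, as the diphosphate's prevalence outside yeast is uncertain. Searches will use cleavable adducts on all residues, up to three missed cleavages, no protein phosphorylation and a 1% false discovery rate. Evidence from all adduct forms will be pooled by residue before replicates are counted.

A phosphorylated peptide bearing the monophosphate is indistinguishable by precursor mass. Reserve lysate will therefore be processed with and without lambda phosphatase, with a separate phosphopeptide search confirming activity. Persistence of the diphosphate will support the class, while its loss will prompt reassessment. Before primers are ordered, each diphosphate candidate must have fragments that locate the crosslink and show its peptide's serines, threonines and tyrosines to be unphosphorylated.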